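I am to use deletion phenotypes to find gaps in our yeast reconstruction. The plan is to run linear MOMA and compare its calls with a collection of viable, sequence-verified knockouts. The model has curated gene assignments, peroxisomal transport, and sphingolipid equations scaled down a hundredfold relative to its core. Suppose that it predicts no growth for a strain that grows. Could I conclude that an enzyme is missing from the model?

The obvious objection is that the strain might still carry the gene, but sequencing has dealt with that. Less obviously, I would be treating an optimizer's preference as proof of impossibility, when that preference comes from adding terms on arbitrary scales. An available option can be rejected merely because its bookkeeping makes it look costly.

Shrinking the sphingolipid coefficients inflates those fluxes, and the price of changing them, a hundredfold. If survival requires a large rerouting there, abandoning growth might score better than using a bypass that is already present. I would then hunt for a nonexistent enzyme, or add a false reaction. Other deletions could err towards survival.

So the mismatch alone would not establish a gap. With summed flux distances, equivalent models can disagree about life and death, and comparing metabolite turnovers removes that dependence on scaling. I'll split the reversible reactions, calculate each intracellular metabolite's total production as a sum of coefficient times flux, and find the mutant steady state with the least total absolute change. For any strain still called dead, I'll also maximize biomass directly, which needs no scaling correction and shows whether growth is possible at all. Only if that also gives zero will I start looking for missing reactions or wrong bounds.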